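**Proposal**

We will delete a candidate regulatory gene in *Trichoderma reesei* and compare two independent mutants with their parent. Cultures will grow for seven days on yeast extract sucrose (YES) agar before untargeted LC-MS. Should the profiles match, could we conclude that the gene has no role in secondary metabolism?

**Review**

That broad negative would rest on one luxurious condition, and factors often look idle when the demand for them is missing. Gel strength seems unimportant for vessel cells in a stationary dish, yet weak droplets break once organoid cultures are shaken. Your rich agar may similarly spare the regulator any test, leading you to abandon a real one.

In *Aspergillus niger*, YES bypasses the requirement for the regulator LaeA in making asperrubrol, atromentin and JBIR86, whereas leaner Czapek yeast autolysate (CYA) agar exposes it. Whether your gene behaves likewise is unknown. Please pilot the parent and mutants on both agars, looking for differences confined to CYA. Report matching peaks as independence on that medium only, and compounds absent from all strains as untested.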